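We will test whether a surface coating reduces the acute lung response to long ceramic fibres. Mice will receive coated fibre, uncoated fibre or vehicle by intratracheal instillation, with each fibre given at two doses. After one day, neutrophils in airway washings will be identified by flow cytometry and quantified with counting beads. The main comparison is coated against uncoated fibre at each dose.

Fewer neutrophils could be mistaken for protection even if the coating worsens injury. A cytometer counts only what washes out, and congested tissue may retain cells. Evidence for this is limited, so we will check directly.

Every arm will include additional mice whose lungs are fixed unwashed at the same hour. A masked reader will score all lobes for infiltrates, early granulomas and interstitial thickening. We will claim a benefit only when counts and scores both fall. Reduced counts accompanied by severe lesions will be reported as inconclusive, with both measurements displayed.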